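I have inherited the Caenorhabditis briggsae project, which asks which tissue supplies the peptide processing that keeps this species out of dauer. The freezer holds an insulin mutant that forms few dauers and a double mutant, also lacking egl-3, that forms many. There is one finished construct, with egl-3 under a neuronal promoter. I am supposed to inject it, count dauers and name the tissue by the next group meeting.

A quick answer of "neurons" would confuse a tissue that can supply the enzyme with one that normally must. In C. elegans, a convertase transgene sometimes works from tissue with no detectable substrate, perhaps because the enzyme is secreted, and gut can do at least as well as neurons for dauer. Support for that is narrow. Other labs' phenotypes respond only to certain neurons, nobody knows why, and I will have to check this species myself.

I need reporters for the enzyme and its candidate substrates first. Then I will make neuronal, intestinal and muscle lines, verifying that muscle normally lacks the enzyme. Since even muscle might rescue, siblings without the array will be my negative controls.

For each line, I will divide the drop in dauer frequency by the gap between the double mutant and the insulin mutant. I won't rank tissues until I have compared expression.

Naming the tissue must wait for tissue-specific knockouts in the insulin mutant, backed by single-copy rescue. I will start those strains now.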